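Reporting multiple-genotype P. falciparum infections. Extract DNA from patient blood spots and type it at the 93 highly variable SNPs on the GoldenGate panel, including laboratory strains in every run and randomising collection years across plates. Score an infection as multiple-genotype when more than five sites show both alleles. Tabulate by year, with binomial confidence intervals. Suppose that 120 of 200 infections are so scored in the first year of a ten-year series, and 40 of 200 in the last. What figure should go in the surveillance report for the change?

The proportions are 60% in the first year (95% confidence interval about 53–67%) and 20% in the last (about 15–26%).

The five-site cutoff is somewhat arbitrary, so consider whether it could produce that fall. Two unrelated parasites should differ at roughly 30 to 45 of 93 highly variable SNPs, and even full siblings at about half that number, both well above five. A single clone should show no mixed calls apart from occasional errors. At an error rate of around 1%, that would be about one site per sample, and six would be rare. The cutoff therefore sits between the usual values for single and mixed infections, and moving it by a few sites should reclassify only a small number.

To erase the change, 80 of 200 infections would have to be misclassified in a way that differed between years. The same rule applies throughout, years are randomised across plates, and the laboratory strains would expose a high rate of false mixed calls. Some nearly identical mixtures will be missed, but that is not a credible explanation for a threefold difference.

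Report that multiple-genotype infections, defined as more than five mixed sites among 93, fell from 60% (120/200) to 20% (40/200) over the ten-year series. This is a drop of 40 percentage points (95% confidence interval about 31–49), or a two-thirds relative reduction.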